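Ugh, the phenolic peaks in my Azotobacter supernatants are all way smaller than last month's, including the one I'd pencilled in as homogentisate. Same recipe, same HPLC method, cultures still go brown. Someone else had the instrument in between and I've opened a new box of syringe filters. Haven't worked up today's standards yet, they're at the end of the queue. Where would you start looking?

I'd suspect the new filters first, especially if they're nylon, which binds phenolics. Move a standard to the front of the queue and run it unfiltered and through a new filter. Do the same with one supernatant, using a hard spin (15,000 g for 10 minutes) for the unfiltered half.

If only the filtered ones are low, switch to regenerated cellulose or hydrophilic PTFE, check recovery and discard the first 0.5 to 1 mL, or just centrifuge. Hold the rest of the queue until you know, and save any unfiltered supernatant, as the filtered vials would need remaking.

If the fresh, unfiltered standard is also down on last month's area, it's the instrument. Check the injection volume, loop, wavelength and flow cell, since hardware can change while the method file stays the same. Then purge the injector and look for leaks. Shifted retention times would point towards the column or mobile phase.

If the standard is normal and both sample halves are low, think oxidation, through a later harvest or a longer wait in the autosampler. Check that the tray cooling is still on, sample at and either side of the first browning to find your strain's peak, and acidify straight away to pH 2 to 3. Homogentisate can be almost gone while a culture is still darkening.

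While you have standards out, spike one sample with homogentisate to test that pencilled assignment.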